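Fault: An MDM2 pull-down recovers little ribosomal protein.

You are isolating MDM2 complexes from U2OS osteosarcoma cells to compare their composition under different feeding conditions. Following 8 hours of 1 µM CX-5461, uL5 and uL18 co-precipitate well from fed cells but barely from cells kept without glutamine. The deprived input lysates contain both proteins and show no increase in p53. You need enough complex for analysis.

The usual fix is to add lysate or soften the washes, but neither helps if the treatment never prompted the complex to form. Glutamine-deprived cells go on making uL5 and uL18, yet 1 µM CX-5461 may not lower their pre-rRNA, so the stimulus for binding MDM2 can be missing.

Run a small pilot before another preparation. Withdraw glutamine for about 16 hours, keeping parallel dishes at 4 mM, and treat both sets for 8 hours with vehicle or 1, 5 or 10 µM. Blot for p53 and measure the 5′ external transcribed spacer by RT-qPCR, comparing each dish with vehicle in its own medium. Scale up at the smallest concentration that gives both a pre-rRNA drop and a p53 rise. Suspect a binding or other downstream defect only if the RNA drops without p53 following.

Roughly 10 µM can recover both effects in colorectal cells, but your pilot must establish whether this holds in U2OS. Include γH2AX and a separately titrated BMH-21 comparison, since topoisomerase II effects can also raise p53.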